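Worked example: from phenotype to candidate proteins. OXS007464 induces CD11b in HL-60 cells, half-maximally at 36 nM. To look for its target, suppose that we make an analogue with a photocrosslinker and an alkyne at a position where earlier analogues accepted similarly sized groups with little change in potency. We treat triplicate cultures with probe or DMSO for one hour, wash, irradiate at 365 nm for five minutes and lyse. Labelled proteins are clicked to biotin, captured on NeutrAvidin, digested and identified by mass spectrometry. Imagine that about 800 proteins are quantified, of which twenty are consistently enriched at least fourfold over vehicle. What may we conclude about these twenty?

The obvious reading is that these twenty proteins were labelled by the probe in living cells, or were recovered with proteins that were, and so form a shortlist of candidate targets. Consistent fourfold enrichment over vehicle separates them from the roughly 780 others, many of which simply stick to the beads.

That reading would be undone if adding the crosslinker and alkyne had destroyed the compound's activity, because the probe might then miss the relevant protein altogether. For this to happen, the additions would have to obstruct binding or keep the molecule out of cells. However, they sit at a position that already accepts groups of similar size with little change in cellular potency, which is good evidence that there is room for them and that such analogues reach the target. The parent is also active at 36 nM, so even a severalfold loss would leave a submicromolar probe. Running the probe through the existing CD11b assay would fix its working concentration, but there is little reason to expect it to be inactive.

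The straightforward conclusion therefore holds: the twenty are reasonable candidate binding partners of OXS007464. As in any such pull-down, the list will probably include incidental binders, and enrichment rank does not measure functional importance. We would next prioritise proteins whose labelling is competed away by excess parent compound, then perturb each to learn which, if any, controls CD11b induction.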